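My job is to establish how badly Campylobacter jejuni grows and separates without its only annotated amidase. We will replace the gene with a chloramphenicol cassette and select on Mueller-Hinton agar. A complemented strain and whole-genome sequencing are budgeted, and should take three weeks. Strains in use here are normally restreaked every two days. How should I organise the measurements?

Anyone would ask whether the cassette causes defects of its own, but the complemented strain will test that.

What about the wait? A handicapped population would be multiplying for weeks before I described it. Living cells can adjust to a handicap over successive transfers, and their descendants then show whatever is left of the original damage.

Three weeks of our routine amounts to about ten passages. If I measure only when the controls are ready, I could find tolerable growth and short chains, and wrongly argue that another enzyme does most of the separating.

This mutant can shed much of its slow growth and chaining in about five passages without sequencing revealing a suppressor. Nobody knows how, and the evidence is too thin to give a safe passage number. Severity has to be measured at the start, however clean the genome later looks.

So I will pick several independent transformants, including tiny or sticky ones, and freeze them straight away, counting the passages used in construction. That day I will record growth, texture and morphology from plates, since the sickest isolates may not grow in broth. I will then carry mutants and parent through ten passages, freezing intermediates, and compare early and late stocks side by side after minimal regrowth. Gently prepared light-microscope mounts will let me score the full range of chain lengths, clumps included. If the defect fades, both states go in the report with their passage numbers, and the earliest stands for the deletion's effect.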